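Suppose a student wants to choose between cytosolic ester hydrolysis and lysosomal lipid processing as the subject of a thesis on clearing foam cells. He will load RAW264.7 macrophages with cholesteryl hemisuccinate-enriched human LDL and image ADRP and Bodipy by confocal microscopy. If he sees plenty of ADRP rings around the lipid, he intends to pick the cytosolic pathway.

Would abundant rings justify his choice?

No. They form with this LDL even though storage is likely mostly endolysosomal, so they may overrepresent droplets.

Can he assume endolysosomal storage instead?

Labs get different results, so he must check by staining ADRP, LAMP-2 and Bodipy together, with one permeabilization that preserves each signal.

How should he decide?

He should first try scoring only ADRP-positive, LAMP-2-negative structures as droplets, compare their share of Bodipy volume with the LAMP-2-ringed share, and choose his pathway only after seeing which compartment holds more lipid.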